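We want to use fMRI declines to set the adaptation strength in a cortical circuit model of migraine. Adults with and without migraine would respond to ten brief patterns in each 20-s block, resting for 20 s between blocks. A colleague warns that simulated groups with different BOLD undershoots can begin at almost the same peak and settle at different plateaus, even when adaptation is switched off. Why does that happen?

It happens because the responses overlap and add. The first peak has almost no earlier undershoot beneath it, whereas later responses sit on the negative tails of several predecessors. Make those tails shallower and less is subtracted, so the plateau rises while the peak hardly moves. In the simulation, that is the entire explanation. In people, it very plausibly accounts for part of some group gaps, and it can coexist with altered adaptation.

To see it, build an event of 1.0 for 1 s followed by 3 s at either −0.20 or −0.14. Convolve each version with a single-gamma filter peaking at 5 s, then with your stimulus train. This shows what undershoot can do, but not its share of a migraine difference.

Your fit could mistake that subtraction for adaptation strength. Measure the onset, plateau and post-block offset first, and try offset-matched subgroups if offsets differ. Give the groups different adaptation parameters only if onsets are comparable and the plateau gap holds with comparable or matched offsets.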